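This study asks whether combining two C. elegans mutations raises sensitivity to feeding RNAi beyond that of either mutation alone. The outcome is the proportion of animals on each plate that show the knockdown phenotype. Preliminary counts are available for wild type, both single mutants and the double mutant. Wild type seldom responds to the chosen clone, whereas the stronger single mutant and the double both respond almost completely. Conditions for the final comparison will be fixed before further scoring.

Dose selection will concentrate between half and full strength. Nearly complete penetrance can lie just above a knockdown threshold, where losing a third of the dose removes most of the phenotype, and twofold steps would miss that window. We will therefore test the stronger single mutant on 100%, 85%, 75%, 67% and 50% RNAi culture, made up with equally dense vector culture. Because only an increase is sought, all genotypes will then be compared on the highest fraction giving about 5–20% penetrance. Support for this window is limited, so the pilot will extend lower if penetrance remains high.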